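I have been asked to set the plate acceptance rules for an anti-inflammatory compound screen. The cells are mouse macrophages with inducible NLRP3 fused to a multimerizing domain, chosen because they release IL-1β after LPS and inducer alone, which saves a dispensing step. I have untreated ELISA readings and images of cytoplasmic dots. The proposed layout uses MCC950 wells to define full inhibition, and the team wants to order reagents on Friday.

Every score depends on those reference wells dropping, and they may not. Dots plus trigger-free release suggest forced clustering, which probably loosens the closed NACHT state that MCC950 holds. Neither a wild-type sequence nor pretreatment protects me from that. I could end up rejecting perfectly good plates.

Before fixing the layout, I will compare MCC950 at 0.1–10 µM with oridonin at 0.5–2.5, RRx-001 at 0.1–0.5, CY-09 at 1.5–6 and G5 at 0.3–1.25 µM. I will dose 30 minutes before LPS and inducer, collect around 11 hours later, and compute 100 × treated/vehicle per construct.

R258W and nigericin-stimulated wild type will verify my MCC950. My replacement reference must suppress the fusion while sparing a trimerized pyrin domain. If other inhibitors work and a Walker A mutation silences the fusion, the line still reports NACHT activity, although it could miss compounds that act like MCC950. I would then add a conventionally triggered screening arm.

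Only a few mouse fusions support this expectation, so my pilot should decide the order.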